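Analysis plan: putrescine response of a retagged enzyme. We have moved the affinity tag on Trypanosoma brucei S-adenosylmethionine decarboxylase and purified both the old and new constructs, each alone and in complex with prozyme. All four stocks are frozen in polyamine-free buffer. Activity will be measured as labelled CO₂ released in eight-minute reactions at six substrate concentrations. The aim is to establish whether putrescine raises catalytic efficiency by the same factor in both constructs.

The primary analysis will use only rates obtained after both assay arms have spent two hours at 37°C without substrate. Putrescine appears to activate this enzyme gradually, even when present at millimolar levels. An eight-minute reaction started with freshly thawed stock could therefore understate the response, and a difference in activation speed could be mistaken for a difference in its extent. The two-hour treatment reportedly gives maximal stimulation and leaves basal activity intact.

1. Proteins will be diluted into 50 mM HEPES at pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. We will use 25 µM for enzyme alone and initially 50 nM for heterodimers.
2. Each dilution will be split, with one half receiving 4 mM putrescine and the other an equal volume of buffer.
3. Both halves will be capped and preincubated for two hours at 37°C.
4. A small volume of prewarmed labelled substrate will start each reaction, with the putrescine concentration maintained. Vessels will be sealed immediately with their traps and quenched with acid while product formation is linear.
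5. Blank-corrected rates will be fitted against substrate concentration. The endpoint is kcat/Km with putrescine divided by kcat/Km without it.

Because two hours is not an established minimum, a pilot will assay both arms after 0, 30, 60, 120 and 180 minutes. An exponential rise will be fitted to v(t) = v∞ − (v∞ − v₀)exp(−kt), where t is preincubation time and v₀ and v∞ are the initial and plateau rates. A wait of 3/k delivers 95% of the increase. We will also check for loss of basal activity, which would inflate the endpoint.

We expect roughly 20-fold stimulation for enzyme alone and only about 1.2-fold for the wild-type complex. The pilot will therefore use enzyme alone, where incomplete activation is easier to see.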